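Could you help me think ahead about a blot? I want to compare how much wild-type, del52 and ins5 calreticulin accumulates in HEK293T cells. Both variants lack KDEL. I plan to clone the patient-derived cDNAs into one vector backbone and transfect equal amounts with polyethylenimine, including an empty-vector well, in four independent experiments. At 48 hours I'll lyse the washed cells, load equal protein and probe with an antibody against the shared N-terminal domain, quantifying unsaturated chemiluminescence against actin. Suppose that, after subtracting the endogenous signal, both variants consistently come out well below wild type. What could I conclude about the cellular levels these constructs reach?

The signal begins with plasmid delivery and expression. Transient overexpression could strain folding and retention, producing differences unlike those in patient cells. That would matter for extrapolation, but the question concerns these constructs in HEK293T cells, and a common backbone with repeated transfections makes a large, consistent delivery bias unlikely.

Once translated, calreticulin enters the endoplasmic reticulum. Wild type is retrieved through KDEL, whereas the variants can be secreted or degraded. Secreted protein is discarded with the medium and washes, and this loss could explain much of the gap. However, it is a real reason for cells to contain less, so it does not distort a measurement of cellular levels.

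At lysis, aggregated protein could remain in a discarded pellet. Most of the variant protein would have to be insoluble to create a large gap, which is unlikely and avoidable with SDS lysis. On the blot, the shared N-terminal epitope should detect all three comparably, provided quantification includes any shifted variant band before endogenous subtraction.

The supported conclusion is that del52 and ins5 reach substantially lower cell-associated levels than wild type at 48 hours in this system. Attributing that to secretion, degradation or reduced synthesis would require analysis of the medium and turnover measurements.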